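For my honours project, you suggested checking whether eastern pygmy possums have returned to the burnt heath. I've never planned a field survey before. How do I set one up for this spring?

I'd use baited camera traps to compare burnt heath with nearby unburnt heath, which shows whether your method detects the possums where they should be.

1. Apply for animal ethics approval, a state wildlife permit and land access now, as these can take months. Ask the land manager for fire maps and earlier records, since showing a return requires evidence that possums lived there before.
2. Choose about ten burnt and ten unburnt sites in similar heath, at least 300 m apart. Spread the burnt ones at different distances from the fire edge, and have your supervisor check the design.
3. Run a two-week pilot at a known population to test your settings and practise telling pygmy possums from house mice and antechinuses. Cameras can record other small mammals readily yet largely miss a resident species. That varies with species and setup and may not apply here, so check how often you get pygmy possums themselves. If four weeks at that rate could easily miss them, a blank in the burn would be inconclusive, so add cameras or use nest boxes or traps.
4. Put two cameras at each site, about 1 m from a flowering banksia or a perforated bait holder containing honey, oats and peanut butter. Use the same arrangement everywhere, check the focus at that distance, and select high sensitivity with three to five photos per trigger. Trim stems in view, or wind will fill your cards.
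5. Run them for four weeks, refreshing bait and spraying diluted honey weekly. If cameras are scarce, rotate them, always surveying burnt and unburnt sites together.
6. Record shrub cover, flowering and distance to unburnt vegetation, since the possums follow food and shelter.
7. Score each site as detected or not for each week. This lets you fit an occupancy model that allows for missed animals, or simply report proportions if detections are few.

Nest boxes are cheaper and better for evidence of breeding, but may take months to be used, so install them early. Pitfall or Elliott trapping gives sex and body condition, but needs a trained handler and dawn checks.

Frame your question as whether use differs between burnt and unburnt heath, so you have a thesis even if none turn up in the burn.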